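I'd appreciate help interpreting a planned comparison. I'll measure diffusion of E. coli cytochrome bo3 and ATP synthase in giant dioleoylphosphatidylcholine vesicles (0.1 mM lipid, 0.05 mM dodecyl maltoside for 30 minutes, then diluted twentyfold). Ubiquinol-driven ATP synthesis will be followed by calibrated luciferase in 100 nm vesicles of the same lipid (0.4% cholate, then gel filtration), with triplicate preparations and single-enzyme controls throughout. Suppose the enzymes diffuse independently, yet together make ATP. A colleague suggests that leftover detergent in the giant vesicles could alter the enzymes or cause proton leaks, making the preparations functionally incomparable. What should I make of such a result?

Your colleague's concern has a real basis, since dodecyl maltoside enters bilayers and can loosen protein contacts or increase permeability. However, 0.05 mM is already below its critical micelle concentration of roughly 0.17 mM, and dilution leaves 2.5 µM. The overall detergent-to-lipid ratio stays the same, but with only 5 µM lipid, most detergent moves into the water. As a rough estimate, it would make up a percent or two of the membrane, which is unlikely to disrupt these enzymes, both of which tolerate far more during purification. A modest proton leak would also hardly matter, because the giant vesicles report diffusion, which needs no gradient.

The membranes that must hold protons are the small ones. Cholate is removed well by gel filtration, and any leak from the remainder would reduce synthesis, so it could not explain a positive result. Quinol or reductant might affect luciferase, and ADP can supply background through contaminating ATP or adenylate kinase, but calibration in the assay mixture and your single-enzyme controls cover these effects.

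The more relevant difference is confinement. Two enzymes in a 100 nm vesicle are always close, and at a much higher surface density than is usual for diffusion measurements. Weak or fleeting contacts could therefore occur there without showing in the giant vesicles. This limits what you can say about proximity, but gives no positive reason to invoke a complex.

I would read the result as ordinary chemiosmotic coupling: bo3 generates a proton motive force that ATP synthase uses in the same vesicle, with no evidence that a stable complex is needed. Residual detergent is unlikely to change that reading. Just stop short of claiming that the enzymes never touch or that their separation has no effect on the rate.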